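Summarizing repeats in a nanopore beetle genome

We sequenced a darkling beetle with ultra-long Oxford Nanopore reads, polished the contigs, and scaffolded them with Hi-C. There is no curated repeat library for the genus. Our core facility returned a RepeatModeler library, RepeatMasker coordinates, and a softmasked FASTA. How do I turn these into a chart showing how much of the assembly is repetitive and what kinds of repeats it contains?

Most people would chart the RepeatMasker summary, but that can put long satellite arrays in the nonrepetitive slice. Family discovery is aimed at interspersed elements, and the built-in tandem scan favours short units. This gap applies to nanopore beetle assemblies as much as to any others that retain long arrays.

First convert the interspersed hits to Ns in a spare FASTA. Search it, scaffold by scaffold, with standalone Tandem Repeats Finder using `2 7 7 80 10 50 500 -d -h -l 10`. Subtract one from each start coordinate to make BED intervals, pool them with the RepeatMasker intervals, and merge. Merged length over assembly length is your repetitive fraction.

Draw the newly covered bases as a separate tandem slice. It could rival the transposon slice or be a sliver, and there is too little evidence to predict which without running it. Also regenerate the facility's softmask from the original assembly using the merged intervals.

Before subdividing the transposons, get a second classification from HiTE. Show both, as similar interspersed totals do not guarantee similar class shares.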